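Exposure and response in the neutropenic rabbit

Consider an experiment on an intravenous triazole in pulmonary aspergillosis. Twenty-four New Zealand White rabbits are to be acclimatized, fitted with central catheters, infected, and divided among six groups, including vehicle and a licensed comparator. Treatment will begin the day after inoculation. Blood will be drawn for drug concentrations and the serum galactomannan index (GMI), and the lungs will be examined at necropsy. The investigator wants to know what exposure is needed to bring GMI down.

The most important scheduling decision is to read each rabbit's baseline GMI before allocating or inoculating it. Some uninfected rabbits are strongly positive and stay so regardless of treatment. If all sera are saved for one final assay, these animals are discovered when no good remedy remains. Including them makes the drug look weaker, removing them depletes small groups, and baseline subtraction is unreliable because high background conceals change.

1. Plan for replacements. If a fraction p fail screening, enrolling N requires N/(1 − p) on average. Were a third to fail, 24 places would take about 36 rabbits, and more for assurance. Evidence on prevalence is sparse and screening has not been formally tested. Your colony may be unaffected, so estimate p from the first delivery before ordering many extras.
2. Bleed and assay during acclimatization, ahead of catheter surgery. Fix the cutoff in advance, beginning with the clinical threshold of 0.5 and checking it against your uninfected stock. Confirm positives on fresh serum and replace persistent ones.
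3. Repeat within the day before inoculation, and wait for the results before randomizing. Investigate positives by testing feed, bedding, fluids, and antibiotics.
4. Sample before the first dose, every one to two days, and at euthanasia. These sera may be batched and blinded. Positivity beginning after inoculation does not justify exclusion.
5. Should a baseline-positive rabbit already have been dosed, exclude its GMI data blind to treatment, keep its pharmacokinetic data, and report exclusions by group. Survival, culture, and histology are not directly affected.

Use a linked pharmacokinetic-pharmacodynamic model to obtain each rabbit's exposure, final GMI, and area under the GMI curve. For each response, fit

E = E0 − Emax × X^H/(X50^H + X^H),

where E0 is the untreated response, Emax the greatest reduction, X exposure, X50 the exposure giving half that reduction, and H the slope. Choose the exposure measure by dose fractionation, and judge the target against the comparator's effect at human exposures.

Finally, verify that controls begin low and climb. Inspect baseline and lungs before calling a high plateau a failure, and show how the fit shifts when excluded rabbits are included.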